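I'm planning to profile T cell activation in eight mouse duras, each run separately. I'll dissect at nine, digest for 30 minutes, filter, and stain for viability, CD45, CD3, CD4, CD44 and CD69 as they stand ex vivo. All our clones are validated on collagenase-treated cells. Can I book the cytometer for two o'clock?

Best answer: People will warn you about enzymes clipping epitopes, but your validation covers that. You are also dissociating cells just before assessing them, and handling can leave cells unfit for a further challenge. Freshly broken gut organoids, for example, establish poorly in an interferon dose that they tolerate after recovery.

That interaction needs a challenge after the injury. In dural cytokine assays it is hours of PMA and ionomycin, which digested cells reportedly survive poorly, so those duras are stimulated whole first. Your panel reads markers already on the surface, and your cells never face that incubation.

Go straight to digestion, with 2.5 mg/mL collagenase D and 125 µg/mL DNase I at 37°C, then filter, wash twice and stain. If dissection ends by eleven, two o'clock is comfortable.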